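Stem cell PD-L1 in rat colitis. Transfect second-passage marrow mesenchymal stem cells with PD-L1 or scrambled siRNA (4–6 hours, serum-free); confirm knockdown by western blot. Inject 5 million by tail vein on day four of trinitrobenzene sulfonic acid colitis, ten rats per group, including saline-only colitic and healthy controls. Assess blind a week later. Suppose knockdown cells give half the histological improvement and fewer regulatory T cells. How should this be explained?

I start from the fact that siRNA knockdown was worked out in cultured lines, where the cells are uniform, the target is steadily expressed and the readout comes within days. Here the cells are primary, they enter an inflamed animal, and the readout is a week later.

Does the knockdown last long enough? Silencing fades, and inflammatory cytokines such as interferon gamma induce PD-L1, so a blot of resting cells may overstate the depletion in vivo. But intravenous marrow stromal cells mostly lodge in the lungs and are largely cleared within days, so their influence is exerted mainly while siRNA is still active. Any recovery of PD-L1 would shrink the difference between groups, and could not create it.

Could the transfection simply have damaged the cells? A few serum-free hours are usually well tolerated, and the scrambled cells undergo the same handling. A sequence-specific off-target effect remains possible, but it would have to remove half the benefit and also reduce regulatory T cells. Since PD-L1 signalling through PD-1 is known to favour those cells and restrain effector T cells, the intended target is the likelier cause. A second siRNA would strengthen that attribution.

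I would explain the result as showing that PD-L1 on the infused cells contributes substantially to their protection against this colitis, probably in part by promoting regulatory T cells. The parallel fall in those cells fits that route, although proving that they mediate the benefit would require depleting them. The remaining improvement could come from residual PD-L1 or from other mediators, such as prostaglandin E2, TGF-beta and TSG-6, so I would not infer that PD-L1 accounts for exactly half the effect.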